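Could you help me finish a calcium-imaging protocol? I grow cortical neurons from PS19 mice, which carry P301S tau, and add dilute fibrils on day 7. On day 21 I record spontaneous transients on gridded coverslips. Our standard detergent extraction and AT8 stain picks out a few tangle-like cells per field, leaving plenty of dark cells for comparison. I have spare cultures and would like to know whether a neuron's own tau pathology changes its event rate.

Those dark cells may contain seed-induced phospho-tau that extraction removes, which could mask a real deficit. The evidence is slim and labs disagree, including about activity changes, so use your spare cultures to check.

Fix seeded and unseeded PS19 coverslips in 4% paraformaldehyde without detergent. Permeabilise afterwards, stain for AT8 and MAP2, and image identically with enough sensitivity for faint neurites.

If AT8 separates the cultures, process recorded coverslips that way. Start with cutoffs at the unseeded 95th to 99th percentiles for somatic intensity, neuritic intensity and puncta density, then vary them. Blind to activity, score inclusions, early pathology and apparently unaffected cells separately, and compare within coverslips. Extract sisters to confirm insolubility. If negative cells are rare, seed less or fix earlier.

If AT8 is high in both, identify inclusions with MC1, pFTAA or extraction, and drop the early class.

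Either way, record seeded and unseeded PS19 and wild-type cultures, and test whether negative neighbours behave like unseeded PS19 neurons. A difference could mean missed pathology or network effects.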